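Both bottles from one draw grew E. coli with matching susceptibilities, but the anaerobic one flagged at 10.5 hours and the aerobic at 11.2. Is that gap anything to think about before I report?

No, that gap is normal, and you can report as usual. E. coli grows well with or without oxygen, and either bottle can flag first. A difference of 42 minutes is easily explained by small differences in blood volume, starting organism count and medium.

Report it as one E. coli isolate from both bottles of a single set, with one susceptibility profile. The two-hour differential used to assess line infection applies to paired catheter and peripheral draws, so it has no bearing here.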